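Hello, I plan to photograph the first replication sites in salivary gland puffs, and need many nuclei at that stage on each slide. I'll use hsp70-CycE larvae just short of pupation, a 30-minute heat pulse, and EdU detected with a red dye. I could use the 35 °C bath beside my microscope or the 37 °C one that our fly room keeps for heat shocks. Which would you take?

Your choice sets how hard to drive the first step of a process whose second step supplies the data. Beyond some point, driving one step harder often leaves the material less fit for the next. People who enrich DNA by subtractive hybridization know this: a longer first annealing improves enrichment, but uses up the single strands needed in the second, and can leave no library.

Your first step is making Cyclin E, and your second is starting replication. The hotter bath induces the transgene, but replication starts late and unevenly, perhaps because the cells are left slow to act on it. You would find few early nuclei at first, and a jumble of stages later.

Take the 35 °C bath. The trouble at 37 °C is probably that general transcription stops and cells regain it at different times, although that explanation is untested. After 30 minutes at 35 °C, nuclei enter within about 20 minutes of one another. Your larvae are the right age, with little natural replication left. Rest them at room temperature and dissect between 70 minutes, for the first entrants, and 90, when essentially all will label. Give 4 µM EdU for 7–10 minutes, then fix at once.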